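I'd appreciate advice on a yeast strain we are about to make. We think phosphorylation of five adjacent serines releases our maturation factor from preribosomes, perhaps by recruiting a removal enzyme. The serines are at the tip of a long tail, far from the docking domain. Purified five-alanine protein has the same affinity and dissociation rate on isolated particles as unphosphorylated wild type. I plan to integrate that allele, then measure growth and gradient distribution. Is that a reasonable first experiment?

Yes, start with the five-alanine allele. A complete replacement can mislead when the serines also support binding, because the altered protein may fall off without needing phosphorylation. That possibility would call for partial mutants from the beginning. Your protein binds and dissociates normally with all five replaced, as its distant tail would suggest, so that concern does not apply. Removing every site also covers the possibility that they substitute for one another.

Integrate the allele at the native locus and confirm normal protein abundance. Compare it with an identically tagged wild type and the deletion, if viable. Measure growth, quantify bound and free factor across the gradients, and examine pre-rRNA processing. Use purified kinase to confirm that the substitutions reduce phosphorylation.

If the factor accumulates on particles and maturation stalls, make smaller mutants to locate the important sites. You can also try glutamates, remembering that they may not recruit a phosphate-binding partner. If everything is normal, these sites are probably unnecessary for release under your conditions.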